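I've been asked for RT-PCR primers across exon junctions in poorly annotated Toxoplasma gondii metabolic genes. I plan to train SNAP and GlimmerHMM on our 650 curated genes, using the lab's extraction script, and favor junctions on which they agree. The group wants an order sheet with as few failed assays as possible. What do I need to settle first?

A junction primer depends on exact exon boundaries, so I need to start with training, and especially with how much flanking DNA that script includes. Running it once for both programs is tempting. But if it takes 1,000 bases per side, SNAP's exon sensitivity and specificity will be as much as ten points or so worse than with 250. I would have fewer true junctions to choose from and more false ones to sift. GlimmerHMM's exon scores are about the same either way, so its output would give me no warning.

I need two extractions of the same 650 genes, with 250-base flanks for SNAP and 1,000-base flanks for GlimmerHMM. I'll fix any bad coordinates or rejected genes, then check exact exon matches within curated genes on a chromosome left out of training. Whole-gene accuracy can conceal this loss, so it won't do as the check.

Even trained this way, SNAP gets most exons wrong. I'll train on the separate files and order primers first for shared junctions that also have transcript support.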